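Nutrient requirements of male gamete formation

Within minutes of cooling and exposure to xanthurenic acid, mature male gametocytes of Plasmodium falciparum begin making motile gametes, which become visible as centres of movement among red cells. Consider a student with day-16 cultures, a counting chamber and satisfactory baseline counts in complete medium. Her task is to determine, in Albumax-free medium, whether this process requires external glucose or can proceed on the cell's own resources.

The conventional approach is to substitute glucose-free RPMI while retaining 10% serum, but that much serum provides enough glucose for full exflagellation. Eliminating serum creates another difficulty, because the response then varies widely between experiments even in abundant glucose. The solution is to retain about 0.1% human serum.

The reason follows from a simple estimate:

background ≈ serum fraction × serum glucose + culture glucose × rⁿ

Here r is the fraction of medium left behind at each of n washes. With serum glucose at 5 mM, the first term is 500 µM for 10% serum and 5 µM for 0.1%. Exflagellation is half-maximal around 100 µM and saturates around 300 µM.

1. Supplement buffered, glucose-free RPMI with 10 µL serum per 10 mL. Divide it and add 2 g/L glucose to one portion.
2. Wash the cells three times at 37°C in their assigned medium. Work quickly and match the timings, as ATP drops substantially within about 20 minutes of deprivation.
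3. Activate at room temperature in that medium with 100 µM xanthurenic acid.
4. Count centres after 20 minutes, relative to the same culture in glucose and 10% serum. Disregard rounding, which occurs without glucose.
5. Calibrate by varying serum from 10% through 0.1% to zero in both arms, using at least three independent cultures. Adopt a level that consistently matches the control with glucose and yields nothing without it.
6. At that level, vary glucose from 0 to 0.1 g/L and fit a four-parameter curve. The background should lie well below its rise.
7. Check for washing damage by returning glucose to deprived cells at activation.

These concentrations rest on limited work with one strain and need recalibration for other serum pools, strains, species or Albumax-containing media. They are not established for prolonged culture or gamete fertility.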